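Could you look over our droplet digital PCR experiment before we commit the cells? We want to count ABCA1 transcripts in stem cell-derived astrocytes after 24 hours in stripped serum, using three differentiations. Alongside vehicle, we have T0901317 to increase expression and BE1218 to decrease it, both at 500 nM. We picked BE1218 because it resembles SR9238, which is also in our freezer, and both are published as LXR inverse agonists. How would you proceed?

Closely related LXR ligands with the same published label can drive one promoter in opposite directions. In astrocytoma reporter cells, SR9238 lowers ABCA1 activity while BE1218 partly induces it, though this remains provisional.

Before naming your arms, titrate both beside vehicle and T0901317 in your astrocytes. From normalised copy numbers, compute 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Choose for the lowering arm a ligand that is reliably negative at 500 nM. If BE1218 is positive, treat it as an inducer, and seek corroboration from SRC1 coactivator recruitment to LXRβ.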